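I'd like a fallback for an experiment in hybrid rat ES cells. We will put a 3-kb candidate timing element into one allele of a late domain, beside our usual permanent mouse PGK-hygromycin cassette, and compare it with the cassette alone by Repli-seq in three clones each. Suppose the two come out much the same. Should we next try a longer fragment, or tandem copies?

Before changing the fragment, consider what your baseline contains. Both lines carry an active gene at the very place you are measuring. When a tool pushes a readout in the same direction as the thing under test, it can use up part of the available response, leaving little difference to see.

If your cassette already brings replication forward, an element that does likewise may add little, and you could discard a perfectly good fragment as inactive.

There is reason to suspect this promoter. In mouse ES cells, mouse PGK on a short marker can advance a late domain, probably through transcriptional elongation. Human PGK causes no detectable advance at that same locus, and rarely does elsewhere. I can't promise that ranking in rat, so check your baseline first. Take the log2(early/late) difference between the cassette-only allele and its homolog, and subtract the corresponding difference in unedited cells. A neutral cassette should give zero, within replicate variation. Use multi-fraction Repli-seq if the domain is very late, since two fractions can hide a small shift.

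If the baseline has moved, your next experiment is the same fragment with a different marker. Rebuild both lines with human PGK, verified by sequence, driving a transcript of about 2 kb that ends in a polyA signal. Face it away from long genes, as even human PGK can advance timing through a long transcript. Check both lines for readthrough by allele-resolved nascent RNA sequencing, and excise the marker if the new control still shifts.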